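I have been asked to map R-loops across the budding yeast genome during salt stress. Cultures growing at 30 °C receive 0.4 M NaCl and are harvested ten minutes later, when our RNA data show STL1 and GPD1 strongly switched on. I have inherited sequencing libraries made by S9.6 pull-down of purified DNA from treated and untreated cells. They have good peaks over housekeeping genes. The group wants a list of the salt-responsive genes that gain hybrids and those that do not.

A quick peak call could label genes hybrid-free when they had hybrids in the cell. These libraries contain only what survived extraction and digestion, and hybrids at freshly induced genes may be too unstable for that. The housekeeping peaks cannot vouch for other loci, and deeper sequencing will not restore lost material.

I therefore need to crosslink during the stress and pull down tagged RNase H1, which binds hybrids. This is R-ChIP.

I will prepare cells with tet-off FLAG-tagged yeast RNase H1 or empty vector, removing their 5 µg/mL doxycycline 16 hours before harvest. At OD600 0.5, half of each culture gets salt. The salted empty vector is essential, since heavy transcription produces false ChIP peaks.

Fixation matters most. At ten minutes, before any spin, 20 OD units get 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for ten minutes at 30 °C. Then I quench with 0.27 M glycine, wash cold and freeze.

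I will bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. After sonicating and clearing (2,500 × g, five minutes), I keep 2% as input. The rest goes onto 25 µL anti-FLAG agarose overnight at 4 °C.

The beads get two washes each in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl buffer, then one in TE. I elute in TE with 1% SDS (65 °C, ten minutes), add proteinase K and 250 mM NaCl, incubate (42 °C for an hour, 65 °C for 30 minutes) and purify.

Before sequencing, I will check by qPCR that percent input, about 2 × 2^(Ct_input − Ct_IP), rises with salt and exceeds both salted empty vector and intergenic DNA.

The advantage is unproven for salt genes, so I will compare both maps. Binding is also indirect evidence, and extra enzyme can erase hybrids. For key hits, I want a linked phenotype that a THO mutation strengthens and RNase H1 overexpression weakens.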